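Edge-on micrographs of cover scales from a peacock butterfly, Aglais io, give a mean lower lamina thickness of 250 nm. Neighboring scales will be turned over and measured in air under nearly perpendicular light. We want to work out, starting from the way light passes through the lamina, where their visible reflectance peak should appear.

Add 40–80 nm to the ideal peak, which arises as follows.

Light returning from the far surface travels an extra optical distance 2nd, while the near reflection flips phase. They reinforce at λ = 2nd/(m + ½). Taking n = 1.56, d = 250 nm and m = 1 yields 520 nm.

Actual laminae behave as if 20–25 nm thicker, unexplained by tilt or coating, so predict **560–600 nm**.

That addition is empirical, and laboratories disagree. Calibrate it against sections and spectra across several thicknesses, then validate on fresh specimens.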